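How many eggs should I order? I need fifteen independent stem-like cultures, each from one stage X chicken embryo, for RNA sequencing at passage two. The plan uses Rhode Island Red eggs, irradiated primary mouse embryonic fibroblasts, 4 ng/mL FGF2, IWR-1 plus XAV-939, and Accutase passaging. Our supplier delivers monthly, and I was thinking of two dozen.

That number assumes a success rate for a support layer adopted from mammalian culture. Such rates belong to a particular combination of cells, support and medium, and can collapse when one partner changes.

On mitomycin-treated primary fibroblasts, roughly nine chicken embryos in ten give no stem-like colonies, even with both inhibitors. If your irradiated ones behave similarly, two dozen eggs would leave you two or three replicates and a month's wait.

Change the feeder to STO before fixing the order. Its advantage is unexplained, but large. Inactivate it with mitomycin C at 10 µg/mL for two hours, freeze enough for every passage, and leave your medium alone. Budget cautiously for about 70% success, which makes two dozen plausible, and add spares for piloting and dissection losses. Keep the harvest at passage two, because these cultures are short-lived.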